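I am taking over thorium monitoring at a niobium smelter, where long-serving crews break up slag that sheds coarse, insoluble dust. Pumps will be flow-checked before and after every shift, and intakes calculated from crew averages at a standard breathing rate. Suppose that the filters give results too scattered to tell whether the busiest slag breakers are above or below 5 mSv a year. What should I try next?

Drifting pumps would be most people's first thought, but the flow checks cover that.

I'm tempted to collect more filters, although they would all be the same indirect measure. Replication tightens an average without showing whether it describes any particular person, and it preserves whatever the instrument systematically misses.

The scatter might reflect real differences between breakers, while lost coarse particles and strenuous breathing could pull all my estimates down. Those effects probably contribute in mineral sands, where measurements on the body can imply three to four times the intake calculated from air. With slag this is only a suspicion, but I could reach a precise mean that wrongly clears the worst exposed.

My next step would be bioassay of the longest-serving breakers, once I've confirmed that their predicted signal exceeds detection limits and dietary background. I'd obtain repeated 24-hour urines and, if feasible, lung counts, because slag's dissolution rate could mislead a urine estimate. Dividing net results by Type S predictions for 1 Bq/day should show whether air estimates for those years run low. Alongside this, I'd verify the head against particle size, assess breathing rates, and reconsider any crew whose geometric standard deviation reaches 2.5.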